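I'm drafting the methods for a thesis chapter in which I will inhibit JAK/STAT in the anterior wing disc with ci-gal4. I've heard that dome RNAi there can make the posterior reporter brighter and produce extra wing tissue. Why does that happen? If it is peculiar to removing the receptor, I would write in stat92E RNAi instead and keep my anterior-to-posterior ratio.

The cause is known: pathway activity restricts Unpaired expression. Losing either Dome or Stat92E therefore increases the ligand, which overstimulates responsive posterior cells.

Let normal signals be A and P. Knockdown gives fA and gP, with g above 1. Your ratio becomes (f/g)(A/P), exaggerating the loss. Separate driver-only discs supply A and P, recovering both f and g.

Truncated Dome avoids the ectopic wing, possibly by trapping Unpaired, though that explanation is unproven. Specify UAS-domeΔCYT at 25 °C, confirm reduced anterior 10xSTAT-GFP, and normalize each compartment to parallel controls.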